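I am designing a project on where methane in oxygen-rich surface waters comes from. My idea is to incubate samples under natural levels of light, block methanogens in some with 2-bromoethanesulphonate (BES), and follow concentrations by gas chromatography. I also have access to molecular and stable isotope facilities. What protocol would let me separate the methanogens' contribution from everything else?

Build the project around independent evidence of methanogens, because BES can push methane production in both directions. It inhibits methanogens, yet in sunlit, oxygenated water it sometimes multiplies production even where none are detectably active.

If it blocks a fraction e of methanogenesis M and adds net production S elsewhere, then control rate − BES rate = eM − S. Since S can exceed the entire control rate, even precisely equal rates with verified inhibition leave M without an upper bound.

First, cross BES addition with light and darkness. Include strong light, around 500 µmol photons per square metre per second. Parallel increases under strong light and BES hint at phototrophs, though light also suppresses methane oxidation. Sterile-filtered water with and without BES is a sensible check on abiotic production.

Second, harvest whole bottles in triplicate at several times within 24 hours, recording oxygen. Use two-sided tests on the slopes. Fit longer incubations piecewise, as production and consumption can alternate.

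Third, and most importantly, assay mcrA and 16S rRNA genes and transcripts at both ends of the incubation, particularly in untreated water. If sufficiently sensitive assays find no methanogens, their contribution is probably small. If they show expression and BES lowers the rate, they contribute an undetermined amount.

Fourth, normalize other transcripts to recA and compare treatments. Follow phnJ for methylphosphonate cleavage, pmoA for oxidation, and the protochlorophyllide and chlorophyllide reductases. Higher reductase expression with BES signals effects on other organisms.

Fifth, combine concentrations (C) and carbon isotope values (δ) for each treatment:

δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial)

This requires negligible oxidation. Values below −55‰ can come from either methanogenesis or BES stimulation.

Finally, sample across dates and apply no fixed correction, because stimulation varies within a lake. The photosynthetic mechanism remains tentative, and cancellation is an inference. Wherever independent evidence is missing, state only how BES changed the net rate.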